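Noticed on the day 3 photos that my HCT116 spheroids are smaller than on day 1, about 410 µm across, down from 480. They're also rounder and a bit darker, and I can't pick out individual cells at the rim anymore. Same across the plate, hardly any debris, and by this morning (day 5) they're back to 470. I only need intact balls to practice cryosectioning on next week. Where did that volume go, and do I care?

The lost volume was mostly medium between the cells, and no, you needn't care. This is normal compaction. On day 1 you had loose aggregates, and the cells have since built E-cadherin junctions and pulled together. Going from 480 to 410 µm is nearly a 40% drop in volume, which closing those gaps can account for. It also explains the rounder shape, darker appearance and smooth rim. Dying spheroids tend to turn ragged and shed debris, whereas yours are clean and growing.

Keep replacing half the medium every two or three days. As they pass roughly 500–600 µm, they may develop a necrotic core that can tear or drop out of sections. That's fine for practice, but if you want solid centers, so that you know any holes come from your cutting, fix some in the next day or two and keep them in PBS at 4 °C.

For sectioning, collect them with a wide-bore or cut tip rinsed in 1% BSA so they don't stick, and let them settle by gravity between solutions. Fix in 4% PFA for 30–60 minutes at room temperature, wash in PBS, then give them a few hours in 15% sucrose and a night in 30% at 4 °C. Put ten or so in a mold, remove as much sucrose as possible, add OCT and nudge them into one plane near the bottom. Freeze on dry ice, let the block equilibrate in the cryostat for half an hour, and cut at 10 µm and about −20 °C onto charged slides.

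The hardest part is finding them in white OCT, so tint them briefly with a little methylene blue or trypan blue before embedding, and check a section every 50 µm or so as you trim.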